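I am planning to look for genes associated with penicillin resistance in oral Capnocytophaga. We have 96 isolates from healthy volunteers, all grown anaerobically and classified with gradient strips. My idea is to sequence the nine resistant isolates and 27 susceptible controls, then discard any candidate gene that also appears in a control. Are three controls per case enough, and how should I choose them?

First make sure that your controls are susceptible. Penicillin strips tend to read low in Capnocytophaga grown this way, so your nine could represent only half of the resistant isolates, or fewer. The others would be in your control pool, and under your filter a single one could eliminate a real resistance gene. Adding controls would increase that risk.

1. Before sequencing, run agar dilution on all 87 apparently susceptible isolates, as well as the nine. Checking only the cases leaves the problem untouched.
2. Use twofold penicillin steps across the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, include reference strains and drug-free plates, and read after 48 hours anaerobically.
3. Keeping the same breakpoint, reassign cases and controls from these results. Note any isolates whose two readings merely straddle it.
4. Choose controls from the confirmed susceptible group, and settle the ratio once you know how many cases you have.

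There is too little evidence to predict how many labels will change, but your paired readings will tell you.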